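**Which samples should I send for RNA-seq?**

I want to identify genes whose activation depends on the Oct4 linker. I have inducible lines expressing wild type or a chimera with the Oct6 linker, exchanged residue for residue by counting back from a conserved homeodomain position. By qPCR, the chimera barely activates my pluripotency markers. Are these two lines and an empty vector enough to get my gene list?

**Best answer:** Check the junction before sequencing. Oct6's basic cluster is longer than Oct4's, so counting back can import an arginine, and your gene list would mix its effects with the linker's.

Align the complete clusters at both ends, with a gap inside Oct4's. End the donor piece before Oct6's cluster and keep all of Oct4's, whatever length results. Sequence both chimeras and your controls at matched expression, calling genes linker-dependent only where both chimeras agree. Evidence for this artifact is narrow, and the extra line tests it in your cells.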